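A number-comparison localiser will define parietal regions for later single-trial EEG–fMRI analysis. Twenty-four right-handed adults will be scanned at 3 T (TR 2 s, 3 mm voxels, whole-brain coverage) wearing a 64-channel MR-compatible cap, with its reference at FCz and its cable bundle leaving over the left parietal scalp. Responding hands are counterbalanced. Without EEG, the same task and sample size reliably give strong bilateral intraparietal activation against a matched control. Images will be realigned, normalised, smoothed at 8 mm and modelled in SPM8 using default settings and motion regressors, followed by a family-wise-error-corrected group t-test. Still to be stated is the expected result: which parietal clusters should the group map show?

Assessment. The task and sample size ordinarily yield bilateral intraparietal activation, so any different forecast must follow from the added equipment. Response-related lateralisation offers no reason for one, since hands are counterbalanced and the control is matched. The FCz reference affects only the electrical recording. Susceptibility distortions from MR-compatible electrodes are largely confined to scalp and skull, and should barely reach a sulcus sampled at 3 mm and smoothed at 8 mm.

The cable bundle is more consequential. Closely gathered conductors can perturb the radiofrequency field and darken the underlying tissue, here the left parietal cortex in every participant. Moderate darkening alone should be tolerable, because percentage BOLD change is largely preserved and physiological noise falls along with the signal. A statistical test applied to those voxels would probably still detect this strong effect.

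The difficulty is that the test may never be applied. By default, SPM8 estimates the first-level model only in voxels exceeding 80% of the global mean intensity in every volume. Superficial cortex, already dimmed by smoothing with its darker surroundings, can fall below that threshold under the cable while still carrying a usable response. The group analysis then retains only voxels present in all participants, so a gap in one of the twenty-four removes that location for everyone. Motion regressors cannot restore it, and no error is raised. The resulting map could resemble right-lateralised number processing and misdirect the later single-trial analysis.

With default settings, the expected result is a robust right intraparietal cluster and a left cluster at substantial risk of being truncated or absent. Confidence is high for the right side, whereas the extent of left-sided loss depends on how deep the darkening reaches. The plan is therefore to replace the default intensity threshold with an explicit anatomical brain mask and to confirm that the group mask covers both sulci before defining regions. With those two steps, bilateral intraparietal clusters are likely, the left possibly somewhat weaker.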